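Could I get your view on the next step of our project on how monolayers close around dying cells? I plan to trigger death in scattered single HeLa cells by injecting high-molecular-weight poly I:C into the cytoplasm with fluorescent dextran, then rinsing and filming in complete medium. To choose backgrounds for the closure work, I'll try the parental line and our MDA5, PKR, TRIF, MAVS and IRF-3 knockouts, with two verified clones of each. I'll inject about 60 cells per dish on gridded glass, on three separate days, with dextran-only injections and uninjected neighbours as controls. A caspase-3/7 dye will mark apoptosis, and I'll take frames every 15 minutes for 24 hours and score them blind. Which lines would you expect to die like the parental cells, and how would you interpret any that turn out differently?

The natural prediction is that cytoplasmic poly I:C kills through MDA5, MAVS and IRF-3, leaving TRIF irrelevant. That assumes the pathway that induces interferon also delivers the death signal. Long double-stranded RNA activates PKR too, and the resulting translational arrest would hamper any route needing new protein. It would also deplete short-lived survival proteins such as cFLIP, leaving the cell vulnerable to caspase-8, which TLR3 can activate through TRIF without IRF-3.

TLR3 faces the endosomal lumen, but injection may not bypass it. Pipettes leak, cells can take up RNA before the rinse, and cytoplasmic material can reach endosomes through autophagy. Healthy neighbours would not exclude this, since they could receive the TLR3 signal without the translational arrest that makes it lethal. The main risk is therefore mistaking real protection in the TRIF knockout for a failed negative control.

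Needle injury worries me less because the dextran-only cells will reveal it. Two clones and three days guard against clonal quirks and variable delivery, and your frame rate will separate delayed death from survival.

I would expect the MDA5, MAVS and IRF-3 knockouts to die much like the parental cells, probably within hours, and the PKR and TRIF knockouts to die less often or later. I am less sure of TRIF, because TLR3 levels vary among HeLa stocks. Protection in both would suggest cooperating signals, while protection by PKR loss alone would suggest that TLR3 is dispensable. If MDA5 and MAVS loss protects, that pathway does contribute, with the IRF-3 line showing whether it acts through that branch. Normal death in every line would point to redundancy or RNase L, and disagreement between sister clones to a clonal effect. Run it as planned, compare time to caspase activation as well as the final fraction, and choose backgrounds in which both clones match parental timing.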